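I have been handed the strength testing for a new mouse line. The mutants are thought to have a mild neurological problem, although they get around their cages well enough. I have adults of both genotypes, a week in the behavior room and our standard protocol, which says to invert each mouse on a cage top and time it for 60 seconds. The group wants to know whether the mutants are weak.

Equal times wouldn't settle that, however many mice I used. A weak mouse can park itself, hook its hind paws and anchor its tail. I'll film those behaviors and score time spent moving.

Without a pilot, I should also plan three 60-second trials on a 3 mm rod over padding, where getting anywhere means lifting the hindquarters. I'll record falls, hind paw lifts and travel, count reaching a support as success, and compare each trial separately. Most controls must manage it after practice, and I must remember that failure could also reflect poor coordination.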